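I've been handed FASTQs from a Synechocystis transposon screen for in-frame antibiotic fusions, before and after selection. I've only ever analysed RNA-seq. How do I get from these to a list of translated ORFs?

You'll count reads per insertion site, then look for ORFs where selection enriches in-frame insertions. First get the cassette map, since its junction defines the frame.

1. Use cutadapt to keep reads containing the transposon end and trim it off.
2. Map with Bowtie2 to your strain's chromosome and plasmids, keeping unique hits.
3. Count reads by junction coordinate and strand. Deduplicate only with UMIs.
4. Assign sites to stop-to-stop ORFs in all six frames, including unannotated ones.
5. Calculate normalised enrichment after selection, using out-of-frame sites as background.
6. Call ORFs with several independent enriched in-frame sites, roughly three to start. Don't require hits throughout, since fusions sometimes survive mainly at gene ends. This varies between screens, so check by plotting selected over input in-frame sites along known genes.

Check known genes first, where one frame should dominate, to catch offset errors. Absent ORFs may still be translated, especially short, weakly expressed or exported ones.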